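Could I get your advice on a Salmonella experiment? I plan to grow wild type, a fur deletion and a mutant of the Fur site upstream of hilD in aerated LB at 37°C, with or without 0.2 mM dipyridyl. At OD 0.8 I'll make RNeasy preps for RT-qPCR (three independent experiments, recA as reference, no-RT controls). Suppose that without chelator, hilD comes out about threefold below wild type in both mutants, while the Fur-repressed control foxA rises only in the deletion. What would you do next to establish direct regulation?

Let me first check that the drop is really in hilD. Losing Fur raises free iron and oxidative stress, which could induce recA through the SOS response and make normalized hilD look low. That could affect the deletion, but it would also have to happen, to about the same extent, in the site mutant. That strain has intact Fur, its foxA stays repressed, and there is no good reason for a few changed bases upstream of hilD to triple recA expression. So I'd take the threefold drop as real.

The pattern suggests that iron-loaded Fur activates hilD through that site. What remains open is whether Fur physically occupies it, since the mutation could instead have damaged a promoter element or another regulator's site. Your dipyridyl samples will help here. If the model is right, chelation should lower wild-type hilD toward the mutant level and do little more in either mutant. Likewise, combining the deletion with the site mutation should give no further drop, while restoring fur should rescue expression only when the site is intact.

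Those tests tie Fur and the site to one pathway, but directness needs evidence of binding. In vitro, I'd use manganese as the cofactor because ferrous iron oxidizes readily, and keep EDTA out of the gel and running buffer. The foxA promoter makes a good positive control, and an unrelated fragment covers nonspecific binding. DNase I footprinting could then locate the contact, and ChIP-qPCR could confirm occupancy in cells.

My next experiment would be a gel shift, titrating purified Fur against the wild-type hilD fragment and the same fragment carrying your mutation. Specific, metal-dependent binding that is lost or much weakened by the mutation that lowers expression would be strong evidence of direct activation.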